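The same few bases of a bacterial small RNA can pair with two neighbouring sites on one messenger. I read that mutating them breaks both contacts, so a matching repair at just one site can fail, and a true interaction looks false.

My other reading concerned Sec22b, which immunologists deplete to halt one delivery route within a cell. They can also lose compartments involved in antigen presentation, possibly because cargo goes astray, and may overrate the route. In both, the experimenter counts one loss where there are two.

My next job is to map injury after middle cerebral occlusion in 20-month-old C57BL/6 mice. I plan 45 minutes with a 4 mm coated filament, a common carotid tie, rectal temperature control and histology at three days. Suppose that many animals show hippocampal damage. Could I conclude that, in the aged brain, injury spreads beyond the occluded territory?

My tie would be the single change, and the uncounted loss could be posterior cerebral flow. About half of this strain lack a basilar connection to that artery, leaving it reliant on the carotid. I might be calling direct ischemia spread. The RNA case also warns me that one repair may be insufficient, although here the reason is a second obstruction: my long coating can cover the posterior artery's origin.

So I could not conclude that. In young males, carotid closure can itself infarct the hippocampus and thalamus, roughly doubling lesion volume. Results between labs are mixed, and my age group and timing need validating. I will pilot an open common carotid with a 1.5 mm coating, adding a temporary pterygopalatine tie so that collateral flow does not soften the stroke. I will require a Doppler fall above 80% and compare posterior sections with those from the original method. If the carotid tie or coating is responsible, hippocampal infarcts should largely disappear.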